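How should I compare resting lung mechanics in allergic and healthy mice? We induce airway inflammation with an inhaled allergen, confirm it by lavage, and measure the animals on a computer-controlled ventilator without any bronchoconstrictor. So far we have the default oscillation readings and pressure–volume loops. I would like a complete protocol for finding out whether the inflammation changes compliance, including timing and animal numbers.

Make your primary outcome the compliance from a full-range curve that starts with degassed lungs. After house dust mite exposure, expect it to be about 35% lower, compared with about 3% for oscillometry and 6% for partial loops. Even partial loops reaching 40 cmH₂O miss most of the deficit. Degassing probably helps by giving all lungs the same initial air volume.

1. Schedule measurements within three days of the final exposure. About four mice per group can give 80% power then, whereas oscillometry needs well over a hundred. By day ten, expect half the deficit and allow about 12 per group.
2. Collect oscillometry and partial loops first, since degassing is terminal.
3. With the mouse deeply anesthetized, ventilate with pure oxygen for about five minutes. Occlude the airway for about five minutes to let the gas absorb.
4. Ramp slowly to 40 cmH₂O. The volume delivered is total lung capacity (TLC).
5. Deflate to −10 cmH₂O. The air left is residual volume (RV), and vital capacity is TLC − RV.
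6. Compute C = ΔV/ΔP on the linear deflation segment, around 3–7 cmH₂O, keeping the window fixed. Check this window and the degassing times against your instrument's settings.
7. Record the deflation volume at 10 cmH₂O as a percentage of TLC.
8. Look for leaks and incomplete degassing. Soon after exposure, TLC should be roughly a quarter lower, and C should fall as lavage eosinophils rise.

Name the maneuver beside every result. A null from your default readings does not establish normal compliance, however tight its confidence interval. A low C may reflect fluid in the airspaces, so it proves neither stiffening nor remodeling, and it does not measure hyperresponsiveness.

These expectations rest on untreated female BALB/c mice from one laboratory. Run a pilot if your strain, sex or allergen differs.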